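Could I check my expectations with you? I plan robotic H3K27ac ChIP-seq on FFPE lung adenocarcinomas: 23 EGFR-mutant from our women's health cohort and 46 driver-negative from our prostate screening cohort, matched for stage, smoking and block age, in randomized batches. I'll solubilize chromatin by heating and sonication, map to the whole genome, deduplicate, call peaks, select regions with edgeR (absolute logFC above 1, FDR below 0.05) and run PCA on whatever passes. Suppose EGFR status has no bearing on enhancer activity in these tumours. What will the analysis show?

An acetylated nucleosome passes through fixation, heating and sonication still attached to DNA from its original chromosome. Some lose their epitope or remain insoluble, but matched block ages and randomized batches should spread those losses across both groups.

Chromosome origin, however, differs systematically. The mutant tumours presumably all come from women and the driver-negative tumours from men. Nucleosomes at active Y-linked promoters, such as DDX3Y and KDM5D, exist only in male cells, while the XIST promoter is active in female cells. Whole-genome mapping retains both signals. Y-linked differences should far exceed twofold and readily pass the FDR threshold with 23 versus 46 samples. Loss of Y in some tumours would weaken this, but the remaining tumours and stromal cells retain it.

PCA on the selected regions is also circular, since it displays the very contrast used to choose them.

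The analysis will therefore probably show a small set of significant regions, concentrated on Y and X, and convincing separation along PC1 that looks like an EGFR effect but reflects sex. Removing X and Y should eliminate most hits, although autosomal sex or cohort effects may remain. Sex cannot be adjusted for when it coincides completely with genotype, so attributing differences to EGFR requires both genotypes within the same sex, with PCA regions chosen without using the labels.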